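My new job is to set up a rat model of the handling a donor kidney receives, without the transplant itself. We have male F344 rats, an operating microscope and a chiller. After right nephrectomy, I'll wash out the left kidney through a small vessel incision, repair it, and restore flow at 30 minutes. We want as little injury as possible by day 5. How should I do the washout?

Washing out sounds like pure removal, but it also puts something in, and the cells must sit in that liquid while their energy runs down. As sodium pumps stall, a liquid with plenty of sodium and no buffer probably promotes swelling and cytoskeletal damage. If I take saline off the shelf and trust the chiller, I may build injury into the model and then spend weeks blaming my stitches.

Even for so short an interval, cold saline can do more lasting harm than leaving the kidney warm with its blood inside. Adjusting the chiller is unlikely to rescue it, since saline is about as harmful at 15 °C as at 4 °C. The preservation solution HTK causes less injury and works best at 4 °C, so that is my choice.

Published experience is mixed, and I need my own check. I'll compare HTK with saline, adding shams, clamping alone, and incision and repair without flushing, with ischemia matched at 30 minutes. I'll measure creatinine and urea at baseline and on days 1, 3 and 5, and score necrosis on days 3 and 5.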